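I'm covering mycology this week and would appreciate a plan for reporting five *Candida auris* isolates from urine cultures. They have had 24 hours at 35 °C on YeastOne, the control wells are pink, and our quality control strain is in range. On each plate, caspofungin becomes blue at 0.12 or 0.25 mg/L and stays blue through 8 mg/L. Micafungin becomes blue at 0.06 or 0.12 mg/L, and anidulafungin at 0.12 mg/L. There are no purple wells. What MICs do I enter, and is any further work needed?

Read these plates by color, as the manufacturer directs. The time to depart from that with *C. auris* is when caspofungin is pink from end to end. Inhibited wild-type cells can metabolize enough dye to do that, and the row then has to be judged by a roughly 50% drop in growth. Each of your rows turns blue and stays blue, so you already have a usable endpoint.

1. Record that the plates were read at 24 hours, with pink growth controls and acceptable quality control. Check that the purity plates show a single organism, as you would for any run.

2. Follow each caspofungin row upward from the lowest concentration and enter the first blue well. That gives 0.12 or 0.25 mg/L, depending on the isolate.

3. Do the same for the other echinocandins, entering 0.06 or 0.12 mg/L for micafungin and 0.12 mg/L for anidulafungin. If you report fluconazole, take its color endpoint too. There is no reason to estimate button sizes on these plates, and doing so for these three drugs can make resistant isolates look susceptible.

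4. Consider the echinocandins together, because caspofungin alone should never decide resistance. A micafungin or anidulafungin MIC above 0.25 mg/L would be a reason to request *FKS1* sequencing or confirmatory testing. None of your five reaches that level, so these results call for neither.

5. Release the MICs with your laboratory's usual interpretive comment, noting that the CDC breakpoints for this species are tentative. You can say that the panel shows no evidence of echinocandin resistance. Avoid saying that a mutation has been excluded, since the 0.25 mg/L level is a screening value with limited evidence behind it.

6. Store the isolates according to your normal procedure. If a patient's cultures remain positive during treatment, test the new isolate, because susceptibility can change.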